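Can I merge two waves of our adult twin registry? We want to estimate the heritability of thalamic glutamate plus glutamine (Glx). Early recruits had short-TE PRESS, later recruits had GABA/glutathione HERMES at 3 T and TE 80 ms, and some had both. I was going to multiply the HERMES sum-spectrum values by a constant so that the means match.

Keep them separate, with PRESS primary. Neither sum nor GABA-difference Glx reliably preserves people's PRESS ranking, and no multiplier repairs that. Although it uses all transients without subtraction, the sum usually has the larger between-person SD/mean and can vary with linewidth, which could distort twin correlations. Explore the later wave using difference Glx, with the sum as a sensitivity check. Experience varies between labs, so compare their spread and linewidth correlations yourself. In people scanned both ways, require a consistency intraclass correlation above about 0.75 before considering substitution.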